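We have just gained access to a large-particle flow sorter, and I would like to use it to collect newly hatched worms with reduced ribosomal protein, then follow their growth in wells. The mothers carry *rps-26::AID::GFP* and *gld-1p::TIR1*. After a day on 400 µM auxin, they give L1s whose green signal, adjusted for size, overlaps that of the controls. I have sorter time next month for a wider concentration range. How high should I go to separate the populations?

Spend that month crossing in *sun-1p::TIR1* instead. With *gld-1p*, even 1 mM can leave hatchling RPS-26 unchanged, whichever instrument reads it. The *sun-1p* driver works in the germline and early embryo. Give homozygous mothers 250 µM IAA for 24 hours from L4 at 25°C.

Expect a shift of only about a tenth, so compare means, since the populations may still overlap. The driver evidence is thin, so confirm that shift against untreated controls. Sort promptly and measure growth 2.5-6 hours after hatching, because the larvae largely recover during L1.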